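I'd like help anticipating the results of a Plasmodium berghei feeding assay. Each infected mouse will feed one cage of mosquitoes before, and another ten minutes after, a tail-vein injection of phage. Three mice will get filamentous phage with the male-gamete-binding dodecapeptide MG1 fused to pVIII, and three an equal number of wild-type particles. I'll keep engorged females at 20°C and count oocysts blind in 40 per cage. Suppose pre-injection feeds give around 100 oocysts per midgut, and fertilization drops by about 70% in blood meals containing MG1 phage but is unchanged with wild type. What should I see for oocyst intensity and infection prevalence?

Consider what a gametocyte experiences in your second feed. It circulates with phage for ten minutes, still sheltered in its red cell, then enters the mosquito, cools and activates. Male gametes emerge within roughly 10 to 20 minutes into plasma containing phage, so exposure coincides with their search for females. Clearance in the mouse could lower the dose, but your assumed 70% reduction already includes that. The zygotes that do form then develop at a suitable 20°C.

A male coated in long filaments might be physically obstructed, where free peptide would leave it unharmed. Wild-type phage cannot exclude this, because it does not attach. That could explain much of the inhibition and matters for claims about MG1 alone, but an unfertilized female yields no oocyst whatever the mechanism, so your prediction is unaffected.

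The surviving ookinetes also face less crowding, which could soften the reduction. To erase it, each would need about three times its usual chance of establishing. With a baseline of 100 oocysts, modest compensation is much more plausible.

You should therefore see roughly 30 oocysts per midgut after MG1 phage, perhaps somewhat more, and around 100 after wild type, each judged against the same mouse's first feed. Prevalence should barely fall, because a mean of 30 still leaves most mosquitoes infected. As a rough estimate with typical overdispersion, expect 93 to 99% before and 85 to 97% after MG1. That is only one to three additional uninfected mosquitoes per 40, so intensity will show the effect clearly while prevalence may show no detectable change.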